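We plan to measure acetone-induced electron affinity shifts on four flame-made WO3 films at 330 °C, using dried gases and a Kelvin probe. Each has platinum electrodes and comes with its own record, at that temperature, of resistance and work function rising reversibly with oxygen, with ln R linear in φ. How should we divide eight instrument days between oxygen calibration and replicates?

Daily changes in room humidity might seem to dictate the schedule, but the films see only dried gas. More consequential is that one slope will be held fixed throughout each analysis. An untested constant passes its error to whatever is calculated from it. In free energy fitting, for instance, fixing the noise too low makes the curve wriggle to explain the leftover scatter.

Here the affinity would receive that error. On flame-made, undoped γ-WO3, oxygen can give a non-monotonic relation, possibly through molecular adsorption, leaving the analyte's own slope as the better guide. But the trouble requires a line imposed on a film that doesn't follow one, and each of these films has a documented, reversible line at the working temperature.

The usual calibration therefore stands. Give each film two days, with the oxygen series first and repeated acetone series in dry air afterwards. Take m_ref from its oxygen line and, for an unchanged bulk, calculate Δχ = Δφ − m_ref·kT·ln(R/R_air). Average within films, and report the spread across all four.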